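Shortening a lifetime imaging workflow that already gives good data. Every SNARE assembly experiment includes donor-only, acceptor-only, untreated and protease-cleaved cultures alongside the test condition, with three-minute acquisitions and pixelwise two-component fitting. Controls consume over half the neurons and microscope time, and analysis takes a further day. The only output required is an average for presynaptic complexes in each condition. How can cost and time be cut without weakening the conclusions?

The biggest saving is to stop fitting pixels. Since you only need an average, mask the presynaptic terminals, sum their photons into one decay per field, and fit that with the donor lifetime fixed from your control. A batch script should reduce the day of analysis to minutes. Phasor averaging is a good alternative if the fits prove unstable.

Pooling also needs far fewer photons. Aim for roughly 100,000 per decay, which may take only 20 to 30 seconds at your present laser power. Check by reanalysing truncated or thinned versions of existing recordings, and choose the shortest acquisition that preserves the effect and its uncertainty. Pooling favours bright boutons, so exclude aggregates and compare against your old averages.

Next, trim the controls. Once acceptor-only cells show negligible signal in the donor channel, repeat them only when probes or optics change. Keep a few donor-only fields per preparation as your zero, with a dye standard each session. Untreated cultures belong in every experiment, but several test conditions can share them. Run the protease control with each new virus or probe batch, and whenever a conclusion depends on the cleaved value. That value is not background: with N-terminal tags, cleaving the unlabelled SNARE clears post-fusion complexes but leaves the labelled pair associated in boutons. Untreated bouton minus adjacent shaft binding roughly predicts it without extra cultures, though this can run low for syntaxin/VAMP2, so check against your existing data.

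Smaller coverslips or multiwell glass plates will save more neurons, and stored stage positions let acquisition run unattended. Keep the number of independent cultures unchanged, because that is what your conclusions rest on.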